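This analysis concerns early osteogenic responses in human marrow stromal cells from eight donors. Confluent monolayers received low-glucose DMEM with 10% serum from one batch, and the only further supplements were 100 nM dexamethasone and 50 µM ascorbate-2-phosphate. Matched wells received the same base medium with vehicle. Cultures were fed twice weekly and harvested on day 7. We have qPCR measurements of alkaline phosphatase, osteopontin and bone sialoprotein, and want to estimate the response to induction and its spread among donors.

Osteoblast transcripts respond to free phosphate as well as to the intended inducers. This complicates comparisons when medium contains β-glycerophosphate, because release then varies with each donor's alkaline phosphatase, culture age and feeding. In that setting, supplying 3 mM sodium phosphate at pH 7.4 instead gives steadier exposure.

These cultures received no β-glycerophosphate. All began each feed with the same basal phosphate, about 1 mM, and complete hydrolysis of the ascorbate-2-phosphate could add only 0.05 mM. There is no large supplement for donors to cleave at different rates, so the conventional analysis applies.

We will normalize Ct values to validated reference genes and calculate induced-minus-vehicle ΔΔCt within each donor. For each gene, we will report individual responses and the mean with its 95% confidence interval, converted to fold change as 2^(−ΔΔCt). Donors are the replicates. We make no claim about mineral, so a calcium-to-phosphate ratio is unnecessary.

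Reports on phosphate effects differ among laboratories, and anyone wishing to verify comparable exposure can assay spent medium. The analysis proceeds without adjustment.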